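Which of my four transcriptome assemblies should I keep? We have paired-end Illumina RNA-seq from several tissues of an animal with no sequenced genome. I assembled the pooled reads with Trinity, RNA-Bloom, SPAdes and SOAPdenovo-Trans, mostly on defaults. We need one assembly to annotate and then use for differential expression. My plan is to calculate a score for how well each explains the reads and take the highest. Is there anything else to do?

Best answer: Yes, because picking one score largely picks the winner in advance. DETONATE's RSEM-EVAL tends to follow completeness and, despite its size penalty, tolerates heavy duplication and misassembly. On defaults it often favors Trinity, Trans-ABySS and RNA-Bloom. TransRate tends to reward correctness and low duplication while forgiving fragmentation, and often favors SPAdes. The rankings can be nearly opposite, so you need separate evidence to settle them.

1. Apply the same minimum contig length, say 200 bases, to all four. Run both scores with identical reads.
2. Run BUSCO, keeping single-copy, duplicated, fragmented and missing fractions apart. A completeness cutoff alone lets bloated assemblies through, since duplicated genes count as complete.
3. Compare redundancy using duplicated BUSCOs and TransRate's fraction of uncovered bases. Lean assemblies sit at a few percent on each, whereas very redundant ones can have a third of their BUSCOs duplicated. Real isoforms and paralogs contribute too, so judge the candidates against each other.
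4. Compare contiguity using complete BUSCOs and known proteins covered almost entirely by one contig. Pooling coverage across contigs conceals broken genes.
5. If the scores conflict, drop the clearly fragmented or incomplete candidates and keep the least redundant of those with similar completeness. That suits annotation plus expression. Isoform discovery would justify more redundancy, and work where false transcripts are costly would justify more weight on TransRate. Report both scores and your trade-off.
6. If only redundant candidates are complete enough, cluster or filter them and evaluate again. Duplication should fall while complete genes stay, and a worse RSEM-EVAL score alone is no reason to undo this. Inspect contigs matching unrelated proteins as well, since even a lean assembly can contain many chimeras.

These tendencies come mainly from model animals and plants. Labs report mixed results and the scores sometimes agree, so check your own two rankings. The selection and cleanup rules are practical advice, with untested effects on annotation and expression accuracy.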